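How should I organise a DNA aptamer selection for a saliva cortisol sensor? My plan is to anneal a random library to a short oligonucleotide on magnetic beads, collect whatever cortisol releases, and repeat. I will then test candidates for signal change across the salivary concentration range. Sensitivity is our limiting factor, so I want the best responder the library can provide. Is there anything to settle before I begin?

Keep your Capture-SELEX plan, but first test whether the beads retain an aptamer whose docking sequence is folded away.

The reason comes from RNA. In a doxycycline library screened in yeast, capture produces many more switches than column selection but leaves one unusually strong regulator too rare to find. That RNA hybridises poorly to the capture strand, probably because its docking sequence sits in a hairpin. Whether cortisol DNA libraries lose anything valuable this way is an open question, and sequencing your final pool would not tell you.

1. Take a known DNA aptamer that carries your docking sequence paired within its fold, and a DNA known to capture well. Label both.
2. Fold them in selection buffer and load equal amounts on separate portions of beads. Wash identically and compare the fractions retained.
3. Run capture either way. If late cortisol column pools are available, screen those as well.
4. If the folded control loads much worse, try a parallel selection on immobilised cortisol. The doxycycline recipe offers a starting point to adapt: seven capture rounds alongside ten column rounds, with 1.2×10^16 molecules entering the column. Pre-clear on blank resin each round, wash with 12 to 18 column volumes, and elute with 500 µM ligand, then 50 µM in round ten. Confirm solubility in your buffer. Counter-select in three later rounds, in your case with related steroids such as cortisone.
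5. Test about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7 in your sensor format. Do this even for pools with little bulk response, since a rare responder barely changes the mean.
6. Try closing stems of different length and stability on the best hit.

The column might do no better than a larger capture effort, so let the beads decide. Add it if the folded control loads badly, and otherwise enlarge your capture input and screen.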